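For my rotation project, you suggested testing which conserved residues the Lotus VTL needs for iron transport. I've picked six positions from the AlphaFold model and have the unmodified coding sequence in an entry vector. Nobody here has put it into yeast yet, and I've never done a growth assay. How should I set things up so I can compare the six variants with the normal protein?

Use rescue of the yeast ccc1 deletion mutant, which grows poorly on high iron because it can't store it properly in the vacuole. Request the mutant in the DY150 background (a W303 derivative), along with its parent, because VTLs that rescue there can show no rescue in BY4741, the usual deletion collection strain. Establish that the normal Lotus protein rescues before making the variants, since some plant VTLs do little in yeast.

Recombine your sequence into a galactose-inducible vector such as pYES-DEST52. Transform by the lithium acetate method and select on glucose medium without uracil. Your controls are the parental strain with empty vector, the mutant with empty vector, and the mutant with Arabidopsis VIT1.

For the pilot, allow about two weeks:

- Grow three independent transformants of each overnight in selective medium with 2% raffinose, which avoids glucose repression.
- Wash, adjust to an OD600 of 1, and make four tenfold dilutions.
- Spot 5 µl of each onto selective 2% galactose plates containing 0, 2, 3.5, 5 or 7 mM added FeSO4. Make the iron solution fresh and add it to cooled agar, as it oxidises readily.
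- Incubate at 30°C and photograph daily from days two to five. Choose the concentration that best separates Lotus VTL from empty vector.

If rescue is clear, make the six substitutions in the entry clone, usually to alanine, and sequence each insert. Test them at that concentration and a milder one to reveal partial activity, with the normal protein and controls on every plate. Repeat on three separate days, adding liquid growth curves if you need to rank small differences.

A variant can also fail because it is unstable or misplaced, so compare GFP fusions by western blot and microscopy. Check that the tagged normal protein still rescues, and remember that a C-terminal tag needs the stop codon removed.

If VIT1 rescues but Lotus VTL doesn't, hold off on mutagenesis. Repeat in DY150 if you used BY4741, then check expression and localisation. Codon optimisation may help poor expression. Otherwise, consider complementing the Lotus sen1 mutant in hairy roots, again testing the normal protein first.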